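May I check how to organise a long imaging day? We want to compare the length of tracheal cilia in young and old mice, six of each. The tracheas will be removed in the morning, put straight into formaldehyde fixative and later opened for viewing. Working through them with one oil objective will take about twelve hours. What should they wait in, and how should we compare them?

A long wait between first and last specimens can matter, because living tissue changes in a bath and the change can pass for a group difference. Fresh mouse trachea, for instance, beats for twelve hours at 37.5 °C in only 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, but speeds up by about a third, and slows without the sugar.

Although that drift is unexplained, it requires living cells, and yours will be fixed on removal. Their cilia will preserve the state at dissection whenever you image them.

Fix all specimens for the same period, rinse, and hold them in ordinary phosphate-buffered saline. They need no glucose, warming or time-matched controls. Image as convenient, average the lengths for each mouse and compare the age groups directly.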